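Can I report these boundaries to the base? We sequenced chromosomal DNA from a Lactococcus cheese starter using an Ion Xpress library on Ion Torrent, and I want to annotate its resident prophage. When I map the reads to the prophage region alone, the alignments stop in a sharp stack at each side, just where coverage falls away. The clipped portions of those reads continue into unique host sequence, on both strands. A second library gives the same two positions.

Report the boundaries as mapped, noting any short attachment sequence shared by phage and host. Stacked read edges can mislead at the free ends of virion DNA, because terminal DNA missing from a library shifts both the stack and the coverage step inward. Your reads, however, continue into the host chromosome. Each junction has been sequenced straight through, so there is no missing tip to account for. Take the coordinates from the split alignments and annotate the prophage as usual.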